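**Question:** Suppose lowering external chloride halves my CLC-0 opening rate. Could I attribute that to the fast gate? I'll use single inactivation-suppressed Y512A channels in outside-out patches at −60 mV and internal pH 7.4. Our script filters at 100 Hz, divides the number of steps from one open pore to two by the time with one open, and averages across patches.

**Best answer:** Any attribution that leans on a "suppressed" alternative makes me pause, because restrained machinery can still act. Cells with p53 inhibited by large T can still switch on its target genes under heavy DNA damage, probably through incomplete inhibition.

Y512A likewise keeps closing its slow gate. This depresses opening rates that include zero-current time, which is why people exclude closures beyond about 50 ms or choose C212S.

Your estimate contains no zero-current time, however. Whenever one pore conducts, the shared slow gate must be open, so slow closures add to neither your count nor your denominator. Run the script as it stands, and read a reproducible halving as slower fast-gate opening.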